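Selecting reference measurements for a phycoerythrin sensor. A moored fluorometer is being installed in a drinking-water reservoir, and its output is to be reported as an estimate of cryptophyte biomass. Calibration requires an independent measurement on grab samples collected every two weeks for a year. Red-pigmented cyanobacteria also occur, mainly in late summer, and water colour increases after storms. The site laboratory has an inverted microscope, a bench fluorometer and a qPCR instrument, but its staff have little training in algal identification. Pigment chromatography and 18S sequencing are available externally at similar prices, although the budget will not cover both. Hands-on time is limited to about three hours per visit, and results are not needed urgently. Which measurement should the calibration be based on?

Base the calibration on alloxanthin measured by external pigment chromatography (HPLC). It is a marker for pigmented cryptophytes, is absent from cyanobacteria and needs no identification skills. By comparison, 18S sequencing gives only proportions, qPCR depends on variable copy numbers, and bench phycoerythrin readings share the sensor's interferences. Both DNA methods may also count colourless cryptophytes that the sensor cannot see, even with known heterotrophic lineages excluded.

At each visit:

- Sample beside the sensor, recording its output before and after cleaning.
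- Filter 0.5 to 2 L onto duplicate GF/F filters under dim light and gentle vacuum. Store at −80 °C and ship in batches on dry ice, requesting chlorophyll a and cyanobacterial carotenoids too.
- Measure the colour and fluorescence of 0.2 µm filtrate to develop a colour correction, adding samples after storms.
- Preserve 100 mL in Lugol's iodine.

Regress alloxanthin against sensor output with a colour term, and test late summer separately. A single phycoerythrin channel cannot separate cryptophytes from red cyanobacteria, so flag those periods as unreliable.

Alloxanthin per cell varies with light and species, so report alloxanthin-equivalent biomass. If you need biovolume, have a specialist count six to eight preserved samples to derive a conversion. Microscopy would be the better primary reference only with a trained analyst.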